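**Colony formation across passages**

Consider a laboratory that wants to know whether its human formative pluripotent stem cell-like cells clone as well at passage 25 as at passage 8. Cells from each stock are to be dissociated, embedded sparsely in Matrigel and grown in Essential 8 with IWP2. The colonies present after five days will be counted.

Supplement the seeding medium with 1% weight per volume human serum albumin as well as 10 µM Y-27632. The inhibitor is often trusted to protect dissociated cells unaided, but under these conditions they die in spite of it, and both stocks could appear defective. Albumin raises their survival to approximately that provided by the commercial supplement CloneR.

Suspend 3,000 cells in 100 µL of this medium, which should also contain 2 µM IWP2, and combine them with 100 µL of Matrigel in a 35 mm dish. After 30–60 minutes at 37°C, overlay the gel with 3 mL of medium. Retain every supplement until counting on day 5. Cloning efficiency is the number of colonies divided by the number of cells seeded, multiplied by 100.

The benefit is not consistent across laboratories, so verify it by giving each stock three dishes with albumin and three without. Albumin is dispensable where both sets thrive. Attribute a difference to passage history only when the stocks share a Matrigel lot and a medium shown to support colonies.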